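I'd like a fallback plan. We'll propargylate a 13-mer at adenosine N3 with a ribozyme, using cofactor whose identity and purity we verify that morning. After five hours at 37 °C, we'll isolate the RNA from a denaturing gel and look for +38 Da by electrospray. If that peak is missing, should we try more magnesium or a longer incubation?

Most people would suspect spoiled cofactor, but your same-day check covers that.

I'd question the assumption that the chemistry ends once the group is attached. Sensitive products can keep reacting, so the intended form vanishes while a relative accumulates. Hot thiolate, used to remove methyl groups from certain sulfur compounds, can also remove a sulfur and close a ring.

Your sensitive product is the alkylated base, and it changes during gel purification, so even an excellent reaction will seem to have failed. It ends at +28.03 Da, probably because its ring opens to a +56 Da formamide and then loses the formyl group.

Before altering the reaction, search the spectrum for +28, and compare a fresh crude aliquot, which should show +38.02 relative to unmodified RNA. Then click some purified material with biotin azide. The converted product remains reactive, so a gel shift confirms that propargylation worked.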